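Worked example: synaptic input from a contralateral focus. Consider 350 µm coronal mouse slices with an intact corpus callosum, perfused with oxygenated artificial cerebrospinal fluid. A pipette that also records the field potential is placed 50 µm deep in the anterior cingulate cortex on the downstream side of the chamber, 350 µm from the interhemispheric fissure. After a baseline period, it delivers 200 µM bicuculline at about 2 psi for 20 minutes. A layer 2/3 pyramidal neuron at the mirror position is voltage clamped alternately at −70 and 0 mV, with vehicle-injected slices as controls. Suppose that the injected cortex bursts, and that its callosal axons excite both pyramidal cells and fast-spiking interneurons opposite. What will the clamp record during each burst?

Your recorded neuron sits about 700 µm from the pipette, so consider whether it meets bicuculline during those 20 minutes. In unwashed tissue, that would be long enough for the drug to diffuse so far. Here, though, a molecule released 50 µm deep usually escapes into the bath within seconds to a minute or so, and the flow carries it away from the recorded side. Loss through the slice surfaces makes the concentration fall roughly e-fold every 100 to 200 µm, on top of dilution as it spreads, and the fissure interrupts the direct path. Substantial block needs a few micromolar, or about 1% of the pipette concentration. A rough expectation at your cell is well below one micromolar, so its inhibition should remain largely intact. Stable spontaneous inhibitory currents through the injection would confirm this.

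The cell is also being dialysed and repeatedly held at 0 mV, which could shift its chloride gradient or degrade the clamp. With the usual caesium-based, low-chloride internal solution, the pipette buffers chloride and the reversal potential stays near −70 mV. Imperfect dendritic clamp will distort amplitudes somewhat, but would not erase or reverse either current.

With each burst, the neuron first receives glutamate from callosal terminals. Neighbouring fast-spiking interneurons receive the same volley, fire promptly and release GABA onto its still-functional receptors.

At −70 mV you should therefore record an inward excitatory current, beginning several milliseconds to perhaps a few tens of milliseconds after the field burst starts. At 0 mV you should record a prominent outward GABA-A current, typically starting a few milliseconds later than the excitation and probably representing the larger conductance. This is callosal excitation followed by feedforward inhibition, sampled on separate bursts, and the inhibition should tend to keep that side from generating full bursts itself. Vehicle slices should show only ordinary spontaneous synaptic events.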